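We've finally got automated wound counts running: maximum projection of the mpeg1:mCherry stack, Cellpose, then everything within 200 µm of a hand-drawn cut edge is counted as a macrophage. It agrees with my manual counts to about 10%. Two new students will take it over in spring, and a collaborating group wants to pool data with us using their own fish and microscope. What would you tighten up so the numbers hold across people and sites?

The main things I'd tighten are what counts as a macrophage and where the wound region lies. Agreement within 10% is good, but you and Cellpose see the same red cells, so it doesn't establish their identity.

1. Exclude neutrophils at both sites. The common mpeg1:mCherry allele, gl23, labels some of them, inflating early tail-wound counts. Cross to mpx:GFP and score cells filled with both colours in single slices as neutrophils, keeping red cells with only green inclusions as macrophages. Overlap varies with line and injury, so record it in each group rather than applying a fixed correction. Without that cross, check overlap by mfap4 and mpx HCR on about ten larvae at early and late time points, and report mpeg1:mCherry-positive cells.

2. Match the biology. Agree on alleles, zygosity, age, temperature, time after injury and cut position, since nicking the notochord changes the response.

3. Define the region. Draw the edge on brightfield with fluorescence hidden, include cells by centroid, and calculate the 200 µm from calibrated pixel sizes. Save the outlines and masks.

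4. Match the imaging. Use similar resolution, around 1 µm per pixel or finer, and 2 to 3 µm steps through the whole tail without saturation. Check crowded wounds against the stacks, because projections merge cells and can shrink treatment effects. Move to 3D segmentation only if that bias matters.

5. Freeze the software. Fix the Cellpose version, model, normalisation, thresholds and cell diameter in microns, and supply test images with expected counts.

6. Build a reference set of about 30 stacks from both microscopes, spanning low to high counts and scored blind by two people. Have each student match it within about 10% without consistent bias, and check their cuts too.

7. Pool effects rather than raw counts. Each site should run controls and treatments in every experiment, with agreed exclusions and with site and clutch in the analysis.

Before spring, run one small experiment at both sites with a shared positive control, then swap raw images. Disagreement on the same images points to analysis, while differences that persist with one analyst point to fish, cutting or imaging.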